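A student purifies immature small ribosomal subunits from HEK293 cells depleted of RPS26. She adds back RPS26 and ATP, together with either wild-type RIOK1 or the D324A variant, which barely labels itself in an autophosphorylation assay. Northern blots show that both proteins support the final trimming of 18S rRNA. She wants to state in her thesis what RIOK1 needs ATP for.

**1. Can she conclude that catalysis is dispensable?**

No. A mutant that splits one ATP and keeps the products can look dead by autophosphorylation, yet suffice if each subunit needs one event. D324A on matured 40S subunits appears to hold ADP and a phospho-aspartate, although this is inferred from cryo-EM density and gives no rate. She can say that the mutant supports trimming and that repeated turnover appears unnecessary.

**2. Would a phosphate-release assay settle the matter?**

It would not, because retained products escape detection. She should run a single-turnover reaction on particle-bound mutant with alpha-labelled ATP, denature it, and separate ADP from ATP by thin-layer chromatography. This counts bound ADP too. Particles without added RIOK1 provide the background.

**3. How can she test whether binding suffices?**

She should incubate particles and each protein for an hour with buffer, 1 mM ATP or 1 mM non-hydrolysable AMP-PNP, then compare mature/(mature + precursor). Stimulation over buffer by AMP-PNP suggests that binding is enough. Failure is ambiguous, since the analogue may imitate ATP poorly.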